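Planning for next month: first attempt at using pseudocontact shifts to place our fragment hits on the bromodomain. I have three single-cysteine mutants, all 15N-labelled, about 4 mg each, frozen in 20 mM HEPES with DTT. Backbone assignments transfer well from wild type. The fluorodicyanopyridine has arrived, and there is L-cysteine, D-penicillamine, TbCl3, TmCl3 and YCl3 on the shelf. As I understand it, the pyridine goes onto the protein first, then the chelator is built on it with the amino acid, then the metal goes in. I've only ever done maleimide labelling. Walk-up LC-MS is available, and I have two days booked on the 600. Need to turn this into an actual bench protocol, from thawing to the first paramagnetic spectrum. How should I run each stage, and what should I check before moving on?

Your order is right. Pilot about 0.5 mg of one mutant, and finish tagging before your NMR days.

- Thaw, reduce with fresh 5 mM DTT for 30 minutes, and desalt thoroughly into degassed 50 mM HEPES, pH 7.5, 300 mM NaCl. Leftover DTT consumes the reagent. Record the starting mass.
- Incubate 100 to 300 µM protein with 5 to 10 mM fluorodicyanopyridine (under 5% DMSO) overnight at room temperature. Confirm +127 Da, then desalt into the same buffer.
- Add fresh, neutralised cysteine to about 0.5 M with 10 mM TCEP for 30 minutes. Converting both nitriles promptly takes the NaCl as well as concentrated cysteine. Look for +335 Da overall; +231 Da means it is half finished. Penicillamine (+391 Da) offers a different tensor from the same site.
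- Once complete, exchange thoroughly into 20 mM HEPES, pH 7, without phosphate or EDTA. Remove all DMSO, which binds bromodomains, and check the fold by HSQC.
- Measure the concentration, adding 6850 M⁻¹ cm⁻¹ (5400 for penicillamine) to the protein's 280 nm extinction coefficient. Split into roughly 100 µM samples and titrate with YCl3 or TmCl3 to about 0.6 equivalents, accepting some metal-free peaks. Much more metal can cause broadening and precipitation.

Subtract the yttrium shifts from the thulium shifts to get your PCSs. Terbium usually gives larger shifts but more broadening. Use day one to compare mutants, dropping any with tiny shifts or doubled paramagnetic peaks, and day two for fragments.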